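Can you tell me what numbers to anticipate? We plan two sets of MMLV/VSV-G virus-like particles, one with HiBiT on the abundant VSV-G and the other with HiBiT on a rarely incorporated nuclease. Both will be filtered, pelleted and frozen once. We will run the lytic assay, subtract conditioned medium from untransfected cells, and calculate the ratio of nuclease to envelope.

Notice that your subtraction compares a loaded structure with no structure. Whenever that is done, effects that any similar structure would have are booked as specific. Fly researchers see this when a protein overexpressed in clock cells seems to shift daily activity, yet unrelated proteins do the same, perhaps through the load of producing them.

For you, the shared structure is the particle. Untagged MMLV/VSV-G particles give signal in the lytic assay, for reasons not yet established, and your medium will not register it. Expect something like a one percent error for tagged VSV-G, though the size needs measuring in your hands. The same background could be the whole nuclease reading. Your ratio will be too high, and could look respectable with no nuclease present.

Add about three independent batches containing the nuclease with no tag anywhere, processed just like the others. Determine p30 capsid for every batch. After subtracting buffer, remove the untagged signal in proportion to particle input, using readings in the linear range. Calculate the ratio from corrected signals per unit of p30, and only if the nuclease signal clears three standard deviations of the untagged batches.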